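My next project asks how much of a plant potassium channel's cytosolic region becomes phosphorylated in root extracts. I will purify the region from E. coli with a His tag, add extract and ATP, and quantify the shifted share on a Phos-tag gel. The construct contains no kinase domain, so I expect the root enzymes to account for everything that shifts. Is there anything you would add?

I would add a test of the protein before it meets any extract. A comparable fragment, from KAT1, is already partly shifted when purified from E. coli, and existing phosphate accounts for at least some of that. Bacterial kinases might put it there, or it might become attached without any kinase, and either the channel sequence or the tag could carry it. The gel does not favour one of these accounts, and all of them would inflate your endpoint figure.

Incubate aliquots with and without alkaline phosphatase, then run a Phos-tag gel and an ordinary loading gel. If a slow band turns into the fast form, give the batch alkaline phosphatase for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Clear out the enzyme so that it cannot undo the root kinases' work, for instance with Ni-NTA beads followed by dialysis. A lone band that does not move needs no treatment.

Include time-zero and extract-free reactions to reveal any lingering shift, and report the endpoint's shifted share minus the share at time zero.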